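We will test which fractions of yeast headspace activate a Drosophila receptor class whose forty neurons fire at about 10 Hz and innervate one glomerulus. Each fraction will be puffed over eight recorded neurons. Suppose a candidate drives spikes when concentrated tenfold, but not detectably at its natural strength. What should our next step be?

That outcome would rest on a few noisy units from a pathway that combines many. An increase too slight to distinguish in any one unit can stand out once their unrelated fluctuations are averaged. Here, one added spike per half second gives a d′ near 0.45 per neuron, but up to 2.8 across forty. You might dismiss a cue that the fly actually receives.

Image the terminals next, since they can show a response despite an electrode null. Pooling probably explains this, although the evidence is narrow. Present the natural-strength fraction to flies expressing GCaMP6f throughout the class, outline the glomerulus as one region, and average repeats per fly. Require a signal larger than solvent that strengthens with concentration. If you then ask whether yeast feeding sensitizes the receptors, pair imaging with spike dose-response curves, because calcium and firing can diverge.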